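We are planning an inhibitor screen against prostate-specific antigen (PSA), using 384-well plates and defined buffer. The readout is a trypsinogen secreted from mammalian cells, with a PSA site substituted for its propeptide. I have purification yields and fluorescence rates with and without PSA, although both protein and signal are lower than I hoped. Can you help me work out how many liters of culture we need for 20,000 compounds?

Revisit the reporter before scaling up. Deleting the acidic propeptide can lower expression and cut activated trypsin activity about fourfold, so your figures may greatly overstate the volume needed. Restore the entire native propeptide just upstream of the PSA site, keeping the cut exactly at trypsin's mature N-terminus. Evidence is limited, so measure yield and activity per milligram for both constructs in small parallel cultures, assaying without enterokinase, which also activates the rebuild. For the better construct, liters equal total wells times milligrams needed per well, divided by purified milligrams per liter.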